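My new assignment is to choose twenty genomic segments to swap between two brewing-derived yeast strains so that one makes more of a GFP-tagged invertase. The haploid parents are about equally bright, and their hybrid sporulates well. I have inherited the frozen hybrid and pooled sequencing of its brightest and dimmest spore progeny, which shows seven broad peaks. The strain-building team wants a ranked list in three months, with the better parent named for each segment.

My list can only be as good as the map beneath it. Similar parents can conceal many helpful and harmful alleles, and one meiosis leaves neighbors joined. I could overlook an excellent allele because the one beside it cancels it, or recommend a segment containing both.

An effect a linked to an effect b appears as a + b(1 − 2R). For close loci, the recombinant fraction R is about r(n + 1)/2 after n meioses, where r is the single-meiosis fraction. With r = 0.05, an equal and opposite pair shows a tenth of its effect after one meiosis and nearly a fifth after three. Re-sorting the old pools would mostly reinforce the blocks I already see, so my time goes into recombination.

1. I will sporulate the hybrid, then complete two rounds of spore isolation, random bulk mating and sporulation. Populations stay large and unselected, lest good alleles be discarded with bad neighbors.
2. I will gather over a million haploids of one mating type and take about 100,000 from each 5% tail of size-corrected GFP.
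3. Time permitting, I will twice regrow the pools for about 20 hours and re-sort each in its own direction. These sorts get cut before any meiosis does.
4. I will sequence both pools, plus samples from before and after a GFP-blind sort.
5. For each variant, I will calculate G = 2Σ O ln(O/E) from observed and expected allele-by-pool counts, sign it by the frequency difference, and smooth with a tricube kernel over about 40 kb.
6. I will call maxima and minima at a cutoff where control peaks divided by experimental peaks is a few percent, since false leads waste constructs.

Other labs have had mixed success with this, so I must check an independent replicate against permuted peak positions. I will then rank reproducible segments by signal, name the parent enriched in the bright pool, and ask the team to test swaps individually.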